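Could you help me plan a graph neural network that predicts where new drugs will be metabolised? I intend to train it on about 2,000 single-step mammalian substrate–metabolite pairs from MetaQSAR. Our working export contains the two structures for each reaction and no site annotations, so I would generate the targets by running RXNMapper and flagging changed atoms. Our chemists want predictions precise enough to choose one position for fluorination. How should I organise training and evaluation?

Build the training targets with AutoSOM, which aligns each pair by maximum common substructure (MCS) and then applies chemical rules, before you tune any network.

On MetaQSAR, flagging changed atoms with RXNMapper gives exactly the expert's sites for only about half of reactions. Your network would learn the discrepancies, and a test set labelled the same way would reward it for repeating them. Plain MCS or LocalMapper raises agreement on this database to two thirds. The rules supply most of the improvement, taking it above 90%.

1. Standardise charges and tautomers. Decide whether each metabolite is its substrate plus non-hydrogen atoms, its substrate minus them, or neither.
2. In additions, look for glutathione conjugation first and label the atom accepting the sulfur. In other additions, label atoms that acquire a neighbour.
3. In eliminations, label the departing carbon at the broken bond. If a heteroatom departs, label its retained neighbour. In ester hydrolysis, label the carbonyl carbon.
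4. Class everything else as complex. With matching skeletons, label atoms whose hydrogen count or charge changes. With different skeletons, loosen the MCS and label altered environments.
5. Extend each label to symmetry-equivalent atoms.

Spend your review time on the complex class, where roughly one MetaQSAR reaction in five is missed. Separately, have a chemist check 140 randomly drawn reactions. At an accuracy near 90%, that estimates label quality to within five percentage points at 95% confidence. Count exact, partial and neighbour-only matches apart, because accepting any overlap puts RXNMapper slightly ahead on these data, and a nearby atom is not enough for placing a fluorine.

Then merge the sites belonging to each substrate, and split the data by substrate so that no molecule appears on both sides. Train on the corrected labels, and judge the network against held-out substrates whose sites a chemist has confirmed.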